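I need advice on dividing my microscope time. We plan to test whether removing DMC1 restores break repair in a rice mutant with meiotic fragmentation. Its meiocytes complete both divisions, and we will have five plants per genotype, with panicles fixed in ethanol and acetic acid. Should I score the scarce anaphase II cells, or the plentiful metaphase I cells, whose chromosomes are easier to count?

One option checks a prerequisite for success, and the other comes nearer to success itself. Prerequisites overcount, since something further can still be wrong. A bacterial gene can keep its reading frame, for example, while one extra amino acid abolishes its enzyme's activity for unknown reasons.

A whole-looking univalent is similarly weak evidence of continuous DNA. In Arabidopsis it can conceal breaks, probably because sister cohesion keeps the pieces together. I would suspect the same in rice, in which case metaphase I would exaggerate rescue.

Spend your time on anaphase II and early telophase II, after sisters separate. Grade fragmentation in roughly 50 or more cells each from wild type, both singles and the double. A smaller metaphase I sample should reveal whether rice has this gap. Require dmc1-like integrity after separation, plus evidence that breaks form. Check seed set against the dmc1 mutant too, provided it sets enough to compare.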